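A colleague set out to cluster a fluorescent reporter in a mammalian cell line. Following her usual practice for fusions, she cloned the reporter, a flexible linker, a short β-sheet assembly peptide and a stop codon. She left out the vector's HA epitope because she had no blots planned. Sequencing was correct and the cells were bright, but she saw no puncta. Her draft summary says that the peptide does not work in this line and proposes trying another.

The conclusion is premature, and the omitted epitope is the first thing to revisit. Tags of this kind, such as Y15, can assemble weakly as the last residues of a protein, while a trailing HA can restore assembly. She should put HA back after the peptide or, preferably, move the peptide to the N-terminus ahead of a short glycine linker. The mechanism is unknown, the evidence is limited and other tails may not work, so she should test both versions alongside her present one in equally bright cells.

Her readout also needs attention. Puncta appear to require a cargo that associates with itself, so a monomeric reporter may form clusters too small to see. She should measure fluorescence anisotropy, using untagged reporter and a tag broken by a central proline as controls. An even glow with reduced anisotropy suggests small clusters, whereas an even glow with control-level anisotropy suggests failure. Pelleting the lysates would provide independent confirmation. If she needs visible granules, a tagged tetrameric scaffold is a better next step than another cell line.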